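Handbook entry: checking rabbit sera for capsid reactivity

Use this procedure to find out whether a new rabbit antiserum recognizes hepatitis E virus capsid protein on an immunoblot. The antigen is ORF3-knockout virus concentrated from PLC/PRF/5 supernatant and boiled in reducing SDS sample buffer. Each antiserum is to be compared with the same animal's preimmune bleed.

1. Load the antigen as supplied. Intact knockout particles from these cells have a quasi-envelope that blocks anti-capsid antibodies in neutralization assays, but boiling in SDS destroys membranes, so deoxycholate stripping is unnecessary.
2. Run the gel, transfer and block, so that the separated capsid protein is accessible against a low background.
3. Probe matching strips with equally diluted immune and preimmune serum, to distinguish induced antibodies from existing reactivity.
4. Develop with anti-rabbit conjugate, and score the serum as reactive when a capsid band appears only on the immune strip.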